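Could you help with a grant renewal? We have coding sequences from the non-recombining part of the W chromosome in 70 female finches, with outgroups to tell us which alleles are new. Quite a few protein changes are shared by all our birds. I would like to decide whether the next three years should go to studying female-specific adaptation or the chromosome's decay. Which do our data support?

Such differences accumulate on chromosomes inherited whole, so each sweep also fixes mildly harmful passengers. Nearly fixed variants reveal that burden, and dropping them can make decay resemble adaptation.

Calculate R = non-synonymous/(synonymous + 1) for polymorphisms below 15% derived frequency and at 15–75%. Given sweeps, a clearly larger first value suggests hitchhiking, so recalculate R from all unfixed variants at 15% or above. If rival beneficial lineages dominate instead, retain 15–75%. If background selection dominates, either choice may run low. Base your proposal on adaptive fixations = non-synonymous fixations − R × synonymous fixations, showing both versions.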